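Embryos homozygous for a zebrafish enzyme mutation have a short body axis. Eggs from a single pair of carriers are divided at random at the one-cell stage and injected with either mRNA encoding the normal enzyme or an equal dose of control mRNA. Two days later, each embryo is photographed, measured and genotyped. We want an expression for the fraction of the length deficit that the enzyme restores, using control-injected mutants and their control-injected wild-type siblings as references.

Begin with what contributes to each mean. Let W be wild-type length and M be the length of control mutants. Treated mutants have length R = M + g + e, where e is the gain from expression and g is the effect of any genetic change introduced to obtain that expression. The ordinary comparison therefore gives R − M = g + e.

The term g matters when expression requires crossing in a driver, such as a Gal4 insertion that disrupts a gene the tissue needs. A harmful insertion can then cancel a real gain, and the baseline must be mutants carrying that same driver.

In this experiment, the enzyme comes from injected mRNA. There is no driver insertion, and random allocation within one clutch gives both groups the same genetic background on average. Hence g = 0 and e = R − M. The injection itself is common to both groups.

Use the control-injected mutants as planned. Report R − M with a two-sample confidence interval, and divide by the original deficit to obtain the fraction restored, (R − M)/(W − M).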